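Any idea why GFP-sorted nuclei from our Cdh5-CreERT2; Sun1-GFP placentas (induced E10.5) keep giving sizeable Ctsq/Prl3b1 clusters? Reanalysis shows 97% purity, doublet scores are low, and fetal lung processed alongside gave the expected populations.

My best bet is real recombination in sinusoidal trophoblast giant cells, which express both markers. An E10.5 pulse with this driver can label them and syncytiotrophoblast layer I, probably because they express Cdh5. Their nuclei would be true GFP-positive singlets that pass reanalysis, and lung has no equivalent population.

Labeling may differ between reporters, so put some sorted nuclei under a microscope and stain placental sections for GFP and ERG with cytokeratin or MCT1 to separate these possibilities:

1. A crisp GFP rim on trophoblast nuclei confirms recombination. Look beside maternal blood spaces, since MCT4-positive layer II should be unlabeled. A Cre-positive placenta without tamoxifen tests for leak. Either way, adding ERG staining to the sort should exclude them, whereas tighter GFP gating won't.
2. Large nuclei without a GFP rim point to autofluorescence, since polyploid nuclei can be bright enough to pass. Set the gate on Cre-negative placenta, plot GFP against an empty neighboring channel, and select 2N singlets by DAPI, accepting the loss of some cycling endothelium.
3. Uniformly small, rimmed nuclei and clean sections suggest ambient RNA or attached trophoblast cytoplasm, which doublet scores can miss. Suspect this first if the clusters have low counts, low intronic fractions or retained endothelial markers other than Cdh5. Add a wash or iodixanol cushion and run CellBender.

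Your existing data are probably usable. If those clusters show a full trophoblast program without Pecam1, Kdr or Erg, remove them along with any layer I cluster (Slc16a1, Tfrc), correct for ambient RNA and carry on with the endothelium.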